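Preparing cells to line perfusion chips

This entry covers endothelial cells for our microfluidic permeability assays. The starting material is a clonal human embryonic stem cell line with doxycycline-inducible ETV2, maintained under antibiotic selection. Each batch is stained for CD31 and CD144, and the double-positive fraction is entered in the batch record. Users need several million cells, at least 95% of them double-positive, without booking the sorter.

1. Plate single cells on Matrigel in mTeSR with ROCK inhibitor at 100,000–300,000 cells/cm². They should be nearly confluent the next day, because numbers will fall during induction.
2. Change to plain DMEM/F12 containing only 1 µg/mL doxycycline for three days. This choice matters most. Expect purity above nine tenths, whereas LaSR, although suited to endothelial differentiation through mesoderm, can leave most cells unconverted.
3. Read the bottle. Advanced DMEM/F12, Essential 6, ITS, N-2 and standard B-27 all contain insulin, which by itself lowers purity. Do not add supplements to rescue dying cells.
4. Stain on day 3, and replate at about 30,000 cells/cm² on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Insulin is now acceptable, and growth should give roughly four cells per input cell by day 5.
5. Before committing chips, check purity and yield at three densities, with your previous medium as a control. The evidence covers few lines and other labs' results are mixed, so yours may behave differently.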